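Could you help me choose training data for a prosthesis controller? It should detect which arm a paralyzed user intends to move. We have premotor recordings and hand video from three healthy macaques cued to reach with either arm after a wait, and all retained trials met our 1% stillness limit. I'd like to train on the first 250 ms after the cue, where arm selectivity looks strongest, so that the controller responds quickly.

That early selectivity could come from twitches below your limit, which a paralyzed user may never produce. Before choosing the window, predict the cued arm from each monkey's hand motion in retained trials, referenced to before the cue. Use cross-validated linear discriminant analysis across cue and delay, and compare with shuffled labels. Train on the early window if its selectivity also appears in monkeys whose motion decodes at chance, using their data. Otherwise, treat it as possibly movement-related and look for sustained delay tuning in those monkeys. Excluding invisible muscle tensing requires electromyography.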